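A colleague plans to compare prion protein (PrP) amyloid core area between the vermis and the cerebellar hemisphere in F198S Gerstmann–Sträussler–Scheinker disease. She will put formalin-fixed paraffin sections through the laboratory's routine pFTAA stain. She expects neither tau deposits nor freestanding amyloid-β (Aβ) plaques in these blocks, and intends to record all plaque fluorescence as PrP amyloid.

She should replace pFTAA with thioflavin S and add PrP and Aβ immunostains. The cores in fixed F198S cerebellum stay dark with pFTAA while their rims fluoresce, so her present plan would compare rims between the two sites. Switching to HS-84 would reproduce the error.

Her argument from exclusion also fails. Aβ surrounds many cores even where it forms no plaques of its own. Its matching distribution makes it the leading candidate for the rim signal, though that assignment is unproven.

For each block, she should find cores with thioflavin S in an 8 µm section. An adjacent section should confirm them with the mid-region antibody 3F4 at 1:500, following 88% formic acid for 15 minutes at room temperature. Another should receive NAB228 at 1:200 to show Aβ, which also takes up thioflavin S and can enlarge the apparent core. The 3F4 area cannot serve as her measurement because it takes in diffuse PrP.

The regional comparison should go ahead on confirmed thioflavin S cores, with rims trimmed by reference to the Aβ stain and listed separately.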